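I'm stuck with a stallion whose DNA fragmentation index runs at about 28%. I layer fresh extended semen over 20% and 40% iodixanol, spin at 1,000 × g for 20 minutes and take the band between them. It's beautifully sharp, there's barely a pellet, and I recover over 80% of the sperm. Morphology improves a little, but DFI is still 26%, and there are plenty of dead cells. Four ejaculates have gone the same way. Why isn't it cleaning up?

Your bottom layer is acting as a cushion. At 40%, iodixanol is about 1.21 g/ml, enough to stop nearly all sperm, including dead and DNA-fragmented ones, while 20%, at about 1.11 g/ml, lets most through. Live and dead cells therefore collect at the same interface, giving the sharp band, tiny pellet and high recovery.

Intact sperm mostly float on 30% (about 1.16 g/ml) while damaged ones sink, so load the semen at that density. Mix extended semen 1:1 with 60% stock, then layer 2 ml each of 40%, this mixture and 20%, from the bottom up. Spin as before at room temperature. Remove the surface band of mostly malformed sperm and collect the 20%/30% interface, leaving the damaged cells on the cushion. Recovery may be only about a fifth with a stallion like this, so you may need low-dose deep intrauterine insemination.

Alternatively, use single-layer centrifugation through an equine silica colloid such as Androcoll-E or EquiPure, where the better sperm pellet and poorer ones are held back. Follow the product's volumes, but typically you extend to 100 million per ml or less, layer 2 to 4 ml over 4 ml of room-temperature colloid, and spin at 300 × g for 20 minutes in a swing-out with the brake off. Remove everything above the pellet, then collect it with a fresh pipette into clean extender. Expect perhaps 20 to 50% recovery.

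Damage may also be accumulating during handling, so extend immediately, process promptly and snap-freeze the DFI aliquots straight away. Stallions vary, so split one ejaculate between your method and the new one, measuring viability and DFI at collection, just after processing and after your usual holding time. A fall with the new method alone confirms the gradient was the problem, while a later rise means you should shorten storage.

If viability improves but DFI doesn't, the damage is probably in his live sperm too. If he's collected infrequently, try daily collections for about a week to clear aged sperm. Also ask about fever or scrotal heat or injury, which takes at least two months to clear. For persistently high DFI, fall back on inseminating fresh, selected sperm close to ovulation, or microfluidic selection for ICSI.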